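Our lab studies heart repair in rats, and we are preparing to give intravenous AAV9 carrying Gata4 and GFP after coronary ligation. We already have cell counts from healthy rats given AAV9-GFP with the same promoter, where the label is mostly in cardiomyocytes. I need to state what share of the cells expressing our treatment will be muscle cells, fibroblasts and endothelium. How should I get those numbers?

Measure them in ligated rats given the Gata4 vector itself, using your treatment dose, route and schedule. Injury and cargo can each shift which cells express an AAV despite an unchanged capsid and promoter, so your existing counts could be far off. The evidence I am drawing on is limited and concerns another capsid in mouse brain. To see whether hearts behave similarly, include ligated and healthy GFP-only groups. Co-stain GFP and Gata4 with markers for your three cell types, early and at endpoint, and quote the shares from the therapeutic group.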